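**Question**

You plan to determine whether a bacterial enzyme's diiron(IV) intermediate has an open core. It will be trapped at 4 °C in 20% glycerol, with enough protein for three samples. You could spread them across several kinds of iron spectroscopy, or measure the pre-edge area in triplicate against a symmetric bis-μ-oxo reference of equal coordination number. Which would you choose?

**Model answer**

The second option stakes an identification on one quantity. If rival species share its value, greater precision cannot separate them. For example, a short sugar-containing chain can grow without moving on an ion-exchange column, because neutral and charged additions offset each other.

Here the indistinguishable pair is an open core and an asymmetric closed one. Limited calculations indicate that bridge distortion can multiply the area about fourfold without a terminal oxo. Triplicates could therefore lend confidence to a false open assignment.

I would spread the samples, since intensity establishes only distortion. Alongside the pre-edge, I would use EXAFS to distinguish Fe–Fe distances of 2.8–3.0 Å (closed) from 3.2 Å or longer (open), and Mössbauer spectra to test iron equivalence. High intensity, a long distance and similar irons would together support an open core.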